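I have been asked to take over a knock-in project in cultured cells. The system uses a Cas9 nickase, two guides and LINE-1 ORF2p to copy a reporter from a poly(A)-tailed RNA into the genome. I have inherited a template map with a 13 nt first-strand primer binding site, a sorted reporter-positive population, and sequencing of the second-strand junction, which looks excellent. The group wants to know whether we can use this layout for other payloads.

I am missing the junction most likely to be wrong. ORF2p likes poly(A) and forgives mismatches, so the first flap can apparently prime on the tail, adding unwanted bases without silencing the reporter. With 13 nt, perhaps half those joins are faulty. I will sequence that end and score its indel-free share of quality-passing reads. I will also order a version with both sites near 30 nt, which should improve accuracy without the efficiency penalty of 50 nt. That optimum is only lightly tested, so I will compare both junctions and insertion rates myself.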